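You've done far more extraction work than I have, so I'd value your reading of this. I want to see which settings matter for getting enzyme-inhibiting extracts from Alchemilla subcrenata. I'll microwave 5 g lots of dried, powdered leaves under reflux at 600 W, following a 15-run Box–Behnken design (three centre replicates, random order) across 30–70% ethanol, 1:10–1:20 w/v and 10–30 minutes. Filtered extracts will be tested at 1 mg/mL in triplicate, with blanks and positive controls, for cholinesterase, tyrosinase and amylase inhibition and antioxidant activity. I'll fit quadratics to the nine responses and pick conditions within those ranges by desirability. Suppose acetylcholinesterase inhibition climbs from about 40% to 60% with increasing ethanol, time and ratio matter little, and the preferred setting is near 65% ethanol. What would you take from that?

A three-factor quadratic has ten coefficients, so 15 runs leave five residual degrees of freedom, only two of them for pure error. The model could therefore miss a narrow peak or mispredict the untested corners. To overturn this result, though, the error would have to approach the 20-point rise itself. Four runs at each ethanol extreme support that rise, extraction usually changes smoothly with solvent composition, and 65% lies within the tested range. With centre replicates agreeing within a few points and unpatterned residuals, misfit might shift the preferred setting slightly but is unlikely to reverse the trend.

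Solvent carried into the assay could also mimic an ethanol effect, because ethanol can inhibit acetylcholinesterase. Testing at 1 mg/mL, however, implies weighed extract solids, and redissolving these in one common vehicle removes that difference. Blanks containing extract account for its colour.

The sensible reading is that ethanol content is the main influence on acetylcholinesterase inhibition within these ranges. More ethanol probably enriches the extract in less polar inhibitory constituents or leaves behind more inactive sugars and salts. This describes activity per milligram of crude extract, without establishing total recovery or a selective inhibitor. About 65% ethanol is a reasonable compromise across the nine responses, although acetylcholinesterase inhibition alone may still be rising at 70%. Time and solvent volume can be kept low if the other responses allow. A fresh extraction at the chosen setting should give inhibition in roughly the mid-to-high 50s per cent and would confirm the prediction.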